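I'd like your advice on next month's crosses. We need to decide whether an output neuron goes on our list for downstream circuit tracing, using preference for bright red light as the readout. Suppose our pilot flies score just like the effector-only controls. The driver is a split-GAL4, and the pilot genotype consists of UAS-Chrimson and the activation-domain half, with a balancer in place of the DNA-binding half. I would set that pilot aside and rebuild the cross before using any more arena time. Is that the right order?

Optogenetic effects in some mushroom body output neurons depend on the light dose: a learning effect can go undetected at the highest setting, and preference can change sign between dim and bright activation. That normally makes a bright-light null a reason to try more intensities. It presupposes, though, that the driver is putting opsin into the target cells.

Your pilot flies have only half of the split-GAL4. Without the DNA-binding half there is no functional driver, and no light setting can supply one. An intensity series on these animals would tell you nothing about the neuron, so your order is right.

Check the parental stocks, then set up a cross that yields both driver halves together with UAS-Chrimson. Select the correct offspring and confirm expression in the intended cells. Record the pilot as uninformative about the neuron, and leave the tracing decision open.

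The corrected flies will need several intensities, with genetic controls at each, before you accept a null or assign a valence. For now, skip further testing of the pilot flies and rebuild the cross.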